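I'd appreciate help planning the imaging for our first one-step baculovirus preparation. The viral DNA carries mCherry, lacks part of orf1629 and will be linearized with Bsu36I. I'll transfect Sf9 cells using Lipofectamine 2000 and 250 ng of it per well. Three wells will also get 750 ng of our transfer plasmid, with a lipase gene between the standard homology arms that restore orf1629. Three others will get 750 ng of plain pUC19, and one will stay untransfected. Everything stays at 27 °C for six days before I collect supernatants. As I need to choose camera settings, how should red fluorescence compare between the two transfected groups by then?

Because mCherry sits on the viral DNA, a cell can turn red without recombination, so the pUC19 wells may not be completely dark. To rival the other group, though, that DNA would have to spread. Linearization cripples its replication, and any uncut or rejoined molecules still lack intact orf1629, which is needed to make infectious virus. Plain pUC19 cannot supply it. Background should therefore stay confined to scattered cells that took up DNA.

Your transfer plasmid both closes the genome and restores orf1629. Six days allows several rounds of budding and reinfection, so those three wells should be far brighter, with large red patches or most of the monolayer glowing. The pUC19 wells should show few red cells or none, and the untransfected well only autofluorescence.

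Set the exposure on a transfer-plasmid well, keeping the brightest cells just below saturation, and use the same exposure and gain throughout. Take matching brightfield images, since the controls will look almost black. Widespread red signal will be good evidence of recombinant virus in those supernatants.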